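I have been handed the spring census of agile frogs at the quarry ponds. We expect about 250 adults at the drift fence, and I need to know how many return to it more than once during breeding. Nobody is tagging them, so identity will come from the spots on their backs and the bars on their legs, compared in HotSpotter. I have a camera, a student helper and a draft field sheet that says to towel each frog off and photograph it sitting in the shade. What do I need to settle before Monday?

Above all, each frog must be photographed underwater in the same held pose. My helper will take it by the ankles, back upwards, submerge it briefly and ease the hind legs backwards, without twisting or fully straightening them. Fingers must stay off the lower-leg bars.

The draft falls short because muscles and skin bumps cast shadows even on a dry, shaded frog. These obscure pigment, and HotSpotter can match them as though they were markings. Water largely removes both shadows and gloss. The hold exposes bars that a sitting frog folds away and a swimming frog shows differently each time.

I will pack a separate bath for rinsing each frog first, and a plain tub with just enough clean, amphibian-safe water to cover it. We will change that water whenever debris or bubbles appear. With an umbrella blocking direct light and the flash off, I will photograph the whole animal through a still surface, square to its back.

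At my desk I will pick each capture's best frame. Skin tone can shift within weeks, so I will save a few exposure curves for pale to dark frogs and apply whichever shows the pattern best. Then I will orient all images alike and select the whole body and legs, accepting fingertips rather than losing pattern.

Support for this comes from one population, indoors and within breeding seasons, and sitting poses were not tested directly. I will therefore query verified recaptures against a census-sized database holding one true match each. The false rejection rate at rank k is the number of true matches ranked worse than k divided by the true pairs queried. Its values at ranks 1, 10 and 20 will tell me how many candidates to inspect. I will examine failures for features matched on shadows or background, and give observers some matchless queries to catch false acceptances.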